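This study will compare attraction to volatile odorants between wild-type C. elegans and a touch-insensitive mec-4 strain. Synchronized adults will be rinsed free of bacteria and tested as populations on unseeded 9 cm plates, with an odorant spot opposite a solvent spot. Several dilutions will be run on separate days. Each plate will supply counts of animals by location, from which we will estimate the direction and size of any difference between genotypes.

**Eligible plates.** A plate enters the analysis only if its worms dispersed before odorant was applied. Rinsing leaves mec-4 aggregated for roughly 15 minutes, so immediate application would give wild type earlier access to a changing gradient. Neither dropping animals at the origin nor scoring later equalizes that exposure.

**Common schedule.** Both genotypes will be plated and blotted at minute 0. Odorant and solvent (1 µL each) follow at minute 15. Azide (1 µL of 1 M per spot) is withheld until minute 20 to prevent capture before odor is present. Plates then stand for 2.5 hours at 18–22°C.

**Outcome.** We will count paralyzed animals in equal fields at the two spots and compare genotypes on each plate's (odor − control)/(odor + control). Animals elsewhere are omitted because they would draw a slow strain toward zero. Tests will be two-sided, since mutants may perform better.

**Checks.** We will report trapped fractions and verify that solvent-only indices lie near zero. The timings rest on experience with one allele, and the expected bias is unmeasured. If a pilot shows slower dispersal, every strain will wait longer.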